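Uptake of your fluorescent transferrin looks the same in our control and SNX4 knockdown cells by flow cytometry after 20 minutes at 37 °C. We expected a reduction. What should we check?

The likeliest explanation is the 20 minute time point. SNX4 acts in recycling rather than internalisation, and by then your signal reflects both. Knockdown can divert the transferrin receptor to lysosomes and reduce uptake, but slower recycling retains more label, so the effects can cancel.

1. Separate uptake from recycling. Serum-starve for 30 minutes, then give about 25 µg/mL labelled transferrin for 2 to 5 minutes to measure uptake. For recycling, load for 30 minutes, chase with a 100-fold excess of unlabelled holo-transferrin, and sample at 0, 5, 10, 20 and 40 minutes, normalising to time zero.
2. Check the knockdown. Blot for SNX4 and transferrin receptor at about 72 hours, ideally with two siRNAs. Aim for at least 80 percent SNX4 depletion, since receptor loss may lag behind it.
3. Remove surface signal. Stop on ice and wash briefly with cold glycine saline at about pH 3. Measure surface receptor separately by binding at 4 °C without stripping.
4. Confirm specificity. Excess unlabelled transferrin added with the conjugate should remove nearly all the signal.

Run the blot first. If SNX4 is gone and the receptor is unchanged, there is little reason to expect lower uptake, and the chase is your best test. If that is normal too, other recycling routes probably compensate in your cells.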